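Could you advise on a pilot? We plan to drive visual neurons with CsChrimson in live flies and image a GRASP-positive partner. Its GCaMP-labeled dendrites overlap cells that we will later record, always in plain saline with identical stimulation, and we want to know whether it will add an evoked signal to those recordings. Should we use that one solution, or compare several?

Use the one solution. You are probing a contact inside a working circuit, where other inputs can cancel the excitation you deliver. That misleads people when they take a flat trace to mean a nonfunctional connection. Before making that claim, you would need to reimage the dendrites after 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626, with drug-treated negative controls.

But you only need to know whether this cell brightens under your recording conditions. Inhibition may well be hiding a response, and if so, it will hide it in the later recordings too. Match the sex, mating state and light trains, and measure the partner's signal in plain saline.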